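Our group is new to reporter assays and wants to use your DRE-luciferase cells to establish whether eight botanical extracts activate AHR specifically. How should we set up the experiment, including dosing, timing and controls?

We recommend a dose-response screen with viability testing, followed by specificity checks on the hits. Seed about 20,000 cells per well in white 96-well plates and treat the next day. Prepare extracts at 50 mg/mL in DMSO and test six threefold dilutions from 100 µg/mL in triplicate, keeping DMSO at 0.3% throughout. Four extracts fit on each plate.

Every plate needs vehicle, cell-free blanks and a positive control, such as 100 nM FICZ, protected from light. Run that control alone first to confirm clear induction. Read duplicate plates at 4 to 6 hours and at 24 hours, since many plant agonists are rapidly metabolized. Measure viability in parallel and exclude doses below 80%. Avoid MTT, which polyphenols can reduce directly, and rinse off colored medium before lysis.

Treat a dose-dependent increase of at least twofold, reproduced on three days, as a hit. Retest at a half-maximal dose with and without 1 µM GNF351, added an hour earlier, including antagonist alone and with FICZ. CH223191 at 10 µM is an alternative, but it blocks some flavonoids poorly.

Plant compounds can inhibit or stabilize luciferase, so also test hits in cells expressing it constitutively, and confirm CYP1A1 induction by qPCR. Loss of the response after AHR knockdown is the strongest evidence of specificity, and the best fallback if antagonist results are unclear.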